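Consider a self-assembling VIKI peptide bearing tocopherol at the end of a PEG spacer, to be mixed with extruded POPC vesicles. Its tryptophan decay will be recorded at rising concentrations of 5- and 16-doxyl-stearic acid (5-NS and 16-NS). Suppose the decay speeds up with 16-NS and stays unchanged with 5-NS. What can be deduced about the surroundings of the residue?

Quenching follows τ0/τ = 1 + kqτ0[Q], where τ0 is the unquenched lifetime and kq the quenching rate constant. This expression counts encounters and contains no position. Depth enters only by assuming where encounters occur. For these tagged peptides in POPC, 16-NS alone quenches a tryptophan that remains at least partly exposed, so that assumption is unsafe.

Exposure therefore requires a quencher that mostly stays in water. Titrate acrylamide into 5 μM peptide with and without 0.5 mM POPC, including untagged peptide. Excite at 290 nm and fit I0/I = 1 + Ksv[Q]. Burial should lower Ksv substantially.

Polarity provides a second test, since burial usually shifts emission blue. Compare centers of mass, ΣλI(λ)/ΣI(λ), for 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC.

Unbound peptide also looks exposed, so binding needs its own reporter. Titrate peptide into di-8-ANEPPS vesicles, with solvent and free-tocopherol controls, following the 455/525 nm excitation ratio at 670 nm emission.

Expect a mostly preserved Ksv, a red shift and a falling ratio. On those results, omit depth and report membrane interaction with at least partial exposure.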